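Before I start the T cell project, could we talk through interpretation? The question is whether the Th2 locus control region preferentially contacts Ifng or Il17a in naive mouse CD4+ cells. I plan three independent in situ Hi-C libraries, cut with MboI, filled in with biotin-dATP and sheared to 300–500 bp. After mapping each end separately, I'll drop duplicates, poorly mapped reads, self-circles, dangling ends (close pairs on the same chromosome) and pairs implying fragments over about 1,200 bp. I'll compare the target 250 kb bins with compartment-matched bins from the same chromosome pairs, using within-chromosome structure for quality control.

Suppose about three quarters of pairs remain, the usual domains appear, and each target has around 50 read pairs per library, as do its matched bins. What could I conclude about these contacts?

You could conclude that the Th2 region shows no preferential contact with either Ifng or Il17a in naive cells, at 250 kb resolution.

Could the filters have thrown away the very pairs you want? The self-circle and dangling-end rules require both ends on one chromosome, and your loci are on chromosomes 11, 10 and 1, so those rules cannot touch them. The size cutoff uses distances to nearby MboI sites, and real junctions sheared to 300–500 bp fall comfortably under 1,200 bp. Duplicate and mapping filters treat the matched bins the same way. To hide an enrichment, filtering would have to remove your target pairs selectively and leave both at background, and nothing here suggests that.

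Pooling gives about 150 pairs per target, so counting noise is roughly 8%, and a twofold enrichment would be obvious. The normal domains show that the libraries captured real structure. I would report that both contacts occur about as often as expected for regions in those compartments on those chromosomes.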